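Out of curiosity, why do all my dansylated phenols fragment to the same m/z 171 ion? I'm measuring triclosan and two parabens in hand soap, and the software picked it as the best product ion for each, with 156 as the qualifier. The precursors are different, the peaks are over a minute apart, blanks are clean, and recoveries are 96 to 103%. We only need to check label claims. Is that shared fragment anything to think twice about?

No, that's normal, and your method is fine for checking label claims. The m/z 171 ion is the dimethylaminonaphthalene part of the dansyl tag, released when its bond to sulfur breaks, and 156 is the same fragment after losing a methyl group. Because the tag carries the charge, nearly all dansylated phenols give both, whatever they are attached to.

Those ions therefore confirm the tag, while the compound's identity comes from its precursor mass and retention time. Yours differ on both counts, and the clean blanks and good recoveries support that. Keep the transitions, and carry on comparing retention times and ion ratios with the standards in each batch.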